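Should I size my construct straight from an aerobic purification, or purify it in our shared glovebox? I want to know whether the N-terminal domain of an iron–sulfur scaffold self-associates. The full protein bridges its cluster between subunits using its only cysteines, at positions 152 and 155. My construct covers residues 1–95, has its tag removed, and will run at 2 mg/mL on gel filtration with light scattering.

Best answer: With any supposedly unloaded protein, consider whether the preparation could have filled the site for you. Full-length scaffolds can emerge from aerobic purification as colorless dimers, probably because a stray metal takes the cluster's position, making assembly look independent of the cluster.

For that to happen, the bridging cysteines have to be there. Your construct ends at residue 95, so it has no such site for either cluster or substitute. It can't form disulfides either, and the glovebox would have nothing to protect.

Use the aerobic preparation directly. Compare the measured mass with the mass calculated from your construct, and report the domain's oligomeric state with the buffer and concentration used.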